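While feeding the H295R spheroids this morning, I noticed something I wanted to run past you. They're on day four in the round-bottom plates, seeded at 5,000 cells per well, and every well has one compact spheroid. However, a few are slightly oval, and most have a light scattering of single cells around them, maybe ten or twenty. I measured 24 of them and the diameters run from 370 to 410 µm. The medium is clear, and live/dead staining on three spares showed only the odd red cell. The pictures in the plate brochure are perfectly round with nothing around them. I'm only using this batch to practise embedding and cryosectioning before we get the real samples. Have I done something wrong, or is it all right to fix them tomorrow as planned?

You haven't done anything wrong, so fix them tomorrow as planned. One compact spheroid per well, diameters within about 5% of 390 µm and hardly any dead cells make a good batch. Slightly oval shapes are normal for H295R, and ten or twenty loose cells out of 5,000 will disappear in the washes.

For the practice run, I'd do this:

1. Collect the spheroids with a wide-bore tip pre-rinsed in 1% BSA so they don't stick. Pool six to eight per tube, let them settle and rinse with PBS.
2. Fix in 4% paraformaldehyde for 30 to 60 minutes at room temperature, then wash three times in PBS.
3. Move them into 15% sucrose for an hour or two, then 30% overnight at 4 °C.
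4. Transfer them to a small cryomould, remove as much sucrose as possible and add OCT. Leave for 20 to 30 minutes, then nudge them together near the base so one section catches several.
5. Freeze in isopentane chilled on dry ice and store sealed at −80 °C.
6. Let the block equilibrate in the cryostat at about −20 °C for half an hour. Cut 10 µm sections onto charged slides and air-dry for at least 30 minutes.

The hardest part is finding the spheroids in white OCT. Tint them with a little eosin before embedding, skipping this for immunofluorescence because eosin fluoresces, and mark their position on the mould. Check sections under a microscope as you approach, since each spheroid gives only 30 to 40 sections.

Make three or four blocks so you can afford to trim through one.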